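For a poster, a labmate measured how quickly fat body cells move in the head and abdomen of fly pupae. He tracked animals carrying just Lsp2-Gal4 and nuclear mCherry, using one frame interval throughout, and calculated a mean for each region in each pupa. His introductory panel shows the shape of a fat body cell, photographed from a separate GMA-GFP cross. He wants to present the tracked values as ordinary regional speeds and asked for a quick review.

He can present them that way. GMA-GFP would be a concern if it were expressed in the tracked cells, because it changes their speed even when their actin looks fine. Utrophin-GFP also affects speed, which makes LifeAct-GFP the starting choice when the same pupae must provide actin movies and tracks. Here, though, GMA-GFP appears only in an illustration from another cross, and every measured cell lacked an actin reporter. He should compare the regions within pupae as usual, give the frame interval and label each panel with its genotype.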